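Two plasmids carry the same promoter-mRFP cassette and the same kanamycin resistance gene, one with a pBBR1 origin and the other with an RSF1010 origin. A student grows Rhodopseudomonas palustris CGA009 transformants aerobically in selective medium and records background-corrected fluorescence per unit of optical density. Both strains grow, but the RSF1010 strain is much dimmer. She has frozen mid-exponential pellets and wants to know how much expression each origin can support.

First measure plasmids per chromosome in each strain. Extract total DNA from the pellets and quantify the marker and single-copy dxs against qPCR standards with 90–110% efficiency. Each plasmid contributes one marker and each chromosome one dxs, so R = marker copies / dxs copies.

To see why this matters, let a fraction f of cells carry n plasmids per chromosome, each producing signal e. Then R = fn, and normalized fluorescence is roughly proportional to fne. Attributing brightness to the origin assumes that selection holds f near one. But carriers should have n of at least about one, so R below one implies empty cells.

Empty cells arise at division and accumulate if the drug stops them slowly or reversibly. This is a plausible, unproven reason why kanamycin can maintain pBBR1-mRFP in CGA009 yet fail with RSF1010. Assess each drug by timing wild-type arrest, then plating without it and waiting ten days for survivors.

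It follows that she should compare origins under firmer selection. She should rebuild both for gentamicin at 300 µg/mL and confirm R for each before interpreting brightness.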